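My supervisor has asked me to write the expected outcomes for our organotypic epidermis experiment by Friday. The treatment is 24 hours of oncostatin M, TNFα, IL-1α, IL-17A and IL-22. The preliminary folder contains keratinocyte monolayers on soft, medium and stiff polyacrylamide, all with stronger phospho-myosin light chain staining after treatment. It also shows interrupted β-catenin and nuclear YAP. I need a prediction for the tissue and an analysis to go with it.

Agreement across gels tempts me to predict another increase, but every gel carried cells attached directly to matrix. Suprabasal cells rely on each other for anchorage, and their junctional phospho-myosin seems to develop as they differentiate. This cocktail undermines both. The mechanism is unsettled, but I will predict weaker staining and fragmented outlines in tissue.

I can still predict junction damage and nuclear YAP, since those occur in either model without implying greater phosphorylation. YAP gets its own measurement, nuclear over adjacent cytoplasmic intensity after background subtraction.

First I need untreated sections to locate the mainly basal Ser19 signal and the suprabasal Thr18/Ser19 borders. For each form, I will calculate background-corrected treated/control intensity through the whole epidermis, then inspect layers and continuity. E-cadherin, β-catenin and keratin 10 at 24 and 48 hours will track junctions and differentiation. IL-36γ induction and monolayers dosed alongside will show whether the cocktail worked.

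I will promise no fold change. The reversal has little support beyond immunostaining in a single line, so independent pilot cultures must establish its direction and size here.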